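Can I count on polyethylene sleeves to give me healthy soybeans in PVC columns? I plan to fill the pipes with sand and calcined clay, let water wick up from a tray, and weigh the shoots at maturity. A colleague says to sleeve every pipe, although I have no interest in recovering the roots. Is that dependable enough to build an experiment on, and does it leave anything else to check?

Yes, for the system you describe. In bare PVC, soybean wick-watered through sand and calcined clay grows stunted and shallow-rooted, even with ample water. With sleeves and a suitable mix, it stays healthy and sets seed. I would stop short of promising that it grows as large as it would with unlimited room, and another cultivar or batch of pipe might respond differently.

Slide polyethylene tubing into each pipe before filling, and leave the bottom open so that water can rise. A pipe 10 cm wide and 50 cm tall is workable.

You also need the right clay. Sand with Turface wicks well, but in this system the plants develop dead brown leaf spots and often die early. Use 60% granitic sand and 40% Safe-T-Sorb by volume, and grow plants to maturity in any replacement before trusting it.

To justify dropping the sleeves, you would need about five lined and five bare columns, randomized and equally fed and watered, with clearly equal shoot mass, rooting depth and leaf health at maturity. For this experiment, sleeve them all.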